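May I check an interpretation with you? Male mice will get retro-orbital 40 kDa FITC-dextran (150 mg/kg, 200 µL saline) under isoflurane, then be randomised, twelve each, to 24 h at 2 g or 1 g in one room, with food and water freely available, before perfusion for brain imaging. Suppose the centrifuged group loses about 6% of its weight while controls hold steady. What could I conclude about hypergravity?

Let's list what the two groups share: isoflurane, the injection, the tracer, the room and the food on offer. Because we randomise after injection, none of these should favour either group. For a 25 g mouse, we are explaining a loss of about 1.5 g.

We might first wonder whether the tracer makes the mice unwell. Any direct effect would appear in both groups, and the controls hold steady. To escape cancellation, it would have to be harmless at 1 g yet cause much of that loss at 2 g. We are giving roughly 4 mg of a fairly inert polysaccharide, well tolerated by mice, in about 0.2 g of fluid. That is far too little mass, and a large interaction is implausible.

Next, the centrifuge adds rotation and vibration, which stationary controls don't share. These could contribute, but on a smoothly running animal centrifuge they would have to suppress feeding substantially to displace gravity as the explanation. Increased gravity itself acts through the vestibular system to reduce eating and drinking, and a loss of several percent on the first day is what we would expect. A rotating control near the axis would be needed only to apportion the effect precisely.

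Finally, freely available food doesn't mean equal intake. Reduced intake is a route by which the treatment acts, so it doesn't undermine the comparison, but much of the missing weight could be gut contents, water and glycogen.

We can conclude that 24 h of centrifugation at 2 g causes an acute weight loss of about 6% relative to controls, most likely because the mice eat and drink less under hypergravity. It doesn't establish tissue wasting, higher energy expenditure or barrier leakage. Weighing food and water, with a pair-fed group if needed, would clarify the mechanism.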